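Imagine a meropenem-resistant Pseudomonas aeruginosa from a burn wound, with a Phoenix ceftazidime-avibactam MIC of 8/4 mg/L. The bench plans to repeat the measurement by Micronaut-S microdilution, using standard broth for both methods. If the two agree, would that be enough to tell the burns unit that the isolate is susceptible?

Agreement is persuasive only when two methods fail in different ways. These share a failure, since both call some P. aeruginosa susceptible despite a working VIM enzyme. VIM is a metallo-β-lactamase, a class that avibactam leaves uninhibited. The deciding evidence must therefore come from outside the MIC.

First seek the genes for VIM, NDM and IMP by PCR. Finding one makes the susceptible reading unreliable.

A gene can be broken, so next seek its activity. EDTA disables these enzymes by binding their zinc, and thus protects meropenem. Incubate 10 µg meropenem disks for four hours in tryptic soy broth suspensions containing either no EDTA or 5 mM. Read their zones after 18 hours on E. coli ATCC 25922. Provided the untreated zone is small or absent, (EDTA zone − untreated zone) ≥ 5 mm indicates a working metallo-β-lactamase.

A student asks, "Do we actually know why the MICs miss it?"

We know part of the reason. Both broths hold only about 0.02 mM zinc, and adding more reveals resistance in most missed producers. Other features of the broth and method matter too, so zinc cannot be assumed to explain this isolate. Report normally if PCR is negative for its targets. Otherwise, flag the result and phone the burns unit.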